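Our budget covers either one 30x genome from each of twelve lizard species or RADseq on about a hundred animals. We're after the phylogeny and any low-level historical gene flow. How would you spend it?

I'd buy the twelve genomes. Detecting weak, old gene flow depends more on the number of informative loci than on the number of animals, and RADseq gives short loci that drop out as species diverge.

1. Choose vouchered, wild animals away from contact zones, and include an outgroup if no public genome is suitable.
2. Extract 2,000 to 5,000 noncoding loci of 500 to 1,000 bp, at least 10 kb apart. Keep heterozygous sites, since both alleles help estimate population sizes and direction of flow.
3. Build the tree with ASTRAL, screen with Dsuite, and test candidate events in bpp. Check that weak events hold in both subsets and all twelve species, with and without any major events modelled, as support can shift, at least with one consensus sequence per species.

Without a reasonably close reference, put one animal on long reads, dropping the rest to 20x if needed. RADseq is better if species limits are uncertain or your question shifts to current hybrid zones.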